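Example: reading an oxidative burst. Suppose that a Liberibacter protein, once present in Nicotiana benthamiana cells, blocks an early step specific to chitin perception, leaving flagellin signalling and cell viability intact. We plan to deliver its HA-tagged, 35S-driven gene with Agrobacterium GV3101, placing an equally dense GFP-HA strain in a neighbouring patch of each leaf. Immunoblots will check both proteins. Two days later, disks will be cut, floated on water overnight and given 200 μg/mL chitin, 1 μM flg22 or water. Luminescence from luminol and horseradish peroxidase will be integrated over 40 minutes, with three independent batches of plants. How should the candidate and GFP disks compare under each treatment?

The main thing that could blur this comparison is the delivery itself. Agrobacterium can prime or dampen leaf defences, and strong expression can burden cells, so either might make a candidate look suppressive. However, the GFP patch receives the same strain at the same density in the same leaf, so it shares those effects. To mislead you, the disturbance would have to be both specific to the candidate and selective for chitin. General stress should also alter the flg22 burst, which you are measuring. Agrobacterium's own flagellin is poorly recognised by FLS2, so it is unlikely to have desensitised that control.

Timing is the other consideration, since the disks are challenged about three days after infiltration. The protein would have to be largely gone by then for the block to disappear, whereas 35S-driven expression is normally still strong at that point. Your immunoblots will cover this if sampled near the time of the assay, and the overnight float lets the wound response subside.

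With chitin, expect a clear burst from the GFP disks and substantially lower integrated luminescence from the candidate disks. Some signal may remain, because not every cell will be transformed. With flg22, both should give strong, similar bursts, probably larger than the GFP response to chitin, since flagellin perception and the shared oxidase machinery are intact. With water, both should stay near baseline. That pattern would support selective suppression of the chitin response.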